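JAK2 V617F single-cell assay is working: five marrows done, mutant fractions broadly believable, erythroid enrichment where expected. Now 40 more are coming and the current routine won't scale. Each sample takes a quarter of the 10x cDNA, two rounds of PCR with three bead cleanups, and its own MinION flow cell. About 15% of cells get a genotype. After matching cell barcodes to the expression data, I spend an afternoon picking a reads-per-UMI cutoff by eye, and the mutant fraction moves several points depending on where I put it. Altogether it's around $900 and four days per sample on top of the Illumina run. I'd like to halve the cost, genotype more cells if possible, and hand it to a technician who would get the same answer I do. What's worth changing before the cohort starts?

Multiplex the sequencing and automate the cutoff first. Add sample indexes in the second PCR and pool four to six samples per MinION flow cell, or 12 to 20 on a PromethION. That alone should roughly halve the cost. Downsample your five runs to find where genotyped cells plateau, and budget twice that depth.

The drifting mutant fraction probably reflects chimeras and erroneous UMIs. Have a script merge similar UMIs, find the valley in the log reads-per-UMI distribution, and require at least three reads with 80% allele agreement. It should flag samples with no clear valley or unstable results at neighbouring cutoffs. Since artefacts can pass these filters, also output strict calls using only barcode and UMI pairs assigned to JAK2 in the Illumina data. Use that smaller set to establish which lineages carry V617F, and the full set to compare expression within them. Validate both against bulk allele fractions and a wild-type sample, then freeze the script. Report UMI counts too, because one wild-type molecule cannot exclude heterozygosity.

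Your 15% is respectable, since JAK2 is modestly expressed and V617F is far from either transcript end. Deeper sequencing will add little. On two existing samples, try a biotinylated first-round primer with streptavidin capture, longer extensions and fewer cycles, keeping the change only if recovery improves. If cells are not yet loaded, CD34 enrichment gives more informative progenitors. Much higher genotyping rates need a DNA-based method such as TARGET-seq.

Give the technician batches of eight with wild-type and water controls, unique dual indexes and a separate setup area. Have them repeat two finished marrows blind before starting the cohort.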